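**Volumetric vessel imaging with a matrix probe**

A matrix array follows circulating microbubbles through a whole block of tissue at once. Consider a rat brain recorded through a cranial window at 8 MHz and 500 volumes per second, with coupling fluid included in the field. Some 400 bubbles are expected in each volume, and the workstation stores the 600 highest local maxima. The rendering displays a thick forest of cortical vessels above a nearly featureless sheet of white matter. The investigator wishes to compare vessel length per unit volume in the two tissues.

A fixed allowance of detections acts as a brightness contest in a volume just as it does in a plane. Noise and residual tissue enter that contest too, so an apparently generous allowance may exclude an entire weak vascular bed. Excellent cortical detail offers no assurance about the white matter.

The first task is thus to reconstruct with the allowance switched off and all other parameters fixed. If organized white matter vessels rise above the background seen in the fluid, their absence was computational. This rendering is contaminated by false detections and must not be used for length measurements.

A measurable rendering requires cleaning ahead of detection. Begin by aligning the volumes with phase correlation. Apply singular value decomposition to roughly 800 at a time, rejecting the leading components up to the curve's first inflection. Where tissue echoes survive, add a temporal high-pass filter, which attenuates axial speeds below

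v = c × cutoff / (2 × transmit frequency).

With sound speed c at 1,540 m/s, a 50 Hz cutoff at 8 MHz gives nearly 5 mm/s, so slow vessels require a lower value.

Next, measure the standard deviation of intensity in an avascular region with representative noise, and subtract it from every voxel. Divide the signal by the sign of its temporal frequency, treating approaching and receding flow independently. Locate bubbles with a Gaussian point spread function, initially three voxels wide, under no routinely reached allowance. Join them by optimal assignment and accept tracks spanning at least 10 successive volumes.

These values are borrowed from planar imaging, the individual steps are unvalidated, and the competition mechanism is inferred. Vary the kernel and other settings on your own instrument. Success means almost trackless fluid, separable tissues and reasonable, unforced counts. White matter that stays empty should be reported as unreconstructed under these conditions, pending checks of filter losses, coverage, sensitivity and blood supply.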